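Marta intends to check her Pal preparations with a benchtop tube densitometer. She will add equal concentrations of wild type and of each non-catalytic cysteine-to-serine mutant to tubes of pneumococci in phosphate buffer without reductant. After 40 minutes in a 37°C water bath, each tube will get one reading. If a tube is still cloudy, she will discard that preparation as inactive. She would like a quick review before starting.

Marta risks discarding working enzyme. Without reductant, these mutants leave pneumococci cloudy for an hour or more and then clear them quickly, and at least one roughly matches wild-type killing by three hours.

She should keep the tubes warm and read them repeatedly for three hours, including an enzyme-free tube, since cells also clear somewhat unaided. Simply moving her single reading later would conceal the delay. From each completed curve she should report lag and maximal rate separately, and she should keep every preparation whose tube falls well below the control.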